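Fix dog retina for a day to preserve outer segments during expansion

In adult dog retina, fixation in 4% paraformaldehyde (PFA) for 15 minutes leaves photoreceptor outer segments severely damaged and unevenly swollen after ultrastructure expansion microscopy. Borrowing this brief mouse protocol therefore costs you outer segment shape. Connecting cilium and basal body widths are unaffected, so checking only those can hide the damage.

Longer fixation preserves rod and cone outer segments visibly better. Expansion stays about fourfold, and centrin and CEP290 keep their positions relative to the axoneme.

Why brief fixation fails isn't established. The membrane stacks may be too weakly stabilized to survive gel processing, or they may tear earlier, when the retina is punched and peeled. Finishing fixation before either step covers both possibilities.

First, fix the eyecup in 4% PFA for 3 hours, then in 2% PFA for 24 hours. This schedule works, though the minimum adequate time isn't established. Only then cut 5 mm punches, peel the retina from the pigment epithelium and expand as usual. Denaturing the gel for 90 minutes at 95°C is workable.

Prefer unfrozen punches when shape matters most. Long-fixed tissue frozen for over a decade also works as 20 µm cryosections, but expect mild outer segment damage.

Many ciliary antibodies work after long fixation, although some stain weakly or fail, and equal brightness between schedules isn't established. If your target dims, try intermediate times and recheck shape. Even with long fixation, rod calyceal actin that is visible in unexpanded sections becomes undetectable after expansion, whereas cone calyceal actin survives. The benefit is known for normal adult dogs and isn't established for other species, young or diseased retina, cultured cells or other fixatives.

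For other retinas, or to skip long fixation, fix an eyecup briefly, then peel several neighboring punches. Process half immediately (A). Long-fix the others (B) and the remaining eyecup, punching and peeling it afterwards (C). Expand identically, stain for rhodopsin, cone arrestin and your target, and score shape blind. If A is intact, keep brief fixation. If only B and C are, damage arises after peeling, so fix long. If only C is, dissection is implicated, so fix long before peeling. If none is, review tissue handling.

Keep the 15-minute fixation for established mouse connecting cilium mapping, or in dogs when you need only connecting cilium and basal body widths or the positions of centrin and CEP290. If you need dog outer segments, spend the extra day and finish fixing before you peel.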